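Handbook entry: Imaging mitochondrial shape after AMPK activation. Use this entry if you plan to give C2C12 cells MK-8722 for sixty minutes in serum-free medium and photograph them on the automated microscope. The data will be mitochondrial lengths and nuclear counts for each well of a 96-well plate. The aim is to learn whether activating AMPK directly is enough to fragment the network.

1. Exclude 10 µM from the imaging experiment. Although it seems a sure way to get a response, it cuts respiration and mitochondrial ATP output under these conditions, so shape changes could reflect impairment. Nuclear counts will not warn you, because there is no evident cell loss.

2. Plan around 1 µM, which leaves respiration intact.

3. Confirm signalling in sister wells given vehicle or 0.1, 0.3, 1, 2.5 and 10 µM. Equalise DMSO so that only the drug varies, and add phenformin wells to show what energy stress looks like.

4. Blot for phospho-ACC, which reports AMPK output, and phospho-Thr172, whose rise warns of stress without proving it.

5. If the ACC signal flattens before Thr172 rises, image at the dose where it first flattens, because more drug adds no useful signal.

6. If they rise in step, test oxygen consumption or AMP/ATP at the lowest strongly signalling dose. Reduce the dose or replace the compound if stress appears. Otherwise accept it provisionally, as AMPK may cushion a small ATP deficit, and image at that dose.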